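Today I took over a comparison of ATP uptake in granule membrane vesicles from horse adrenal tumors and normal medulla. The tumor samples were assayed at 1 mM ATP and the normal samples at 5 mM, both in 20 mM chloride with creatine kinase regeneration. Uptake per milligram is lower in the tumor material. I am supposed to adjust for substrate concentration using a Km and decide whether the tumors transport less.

A Km correction will not make these measurements comparable. In bovine vesicles, the best chloride concentration increases with ATP. If horse membranes behave similarly, 20 mM was near the peak for the normal samples but well past it for the tumors. The buffer alone could create an apparent defect.

I need to check that in both tissues. I will rerun each at 1, 3 and 5 mM ATP against 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, subtracting a concanamycin blank for every condition. Acetate will supply the magnesium and balance the salts. I will retain our regenerating system and avoid phosphoenolpyruvate, phosphate and sulfate, since each suppresses uptake.

For each tissue, I will fit peak chloride = a + b × [ATP], then compare peak uptake at equal ATP. Parallel oxonol V readings will show whether the driving force differs. Low counts alone cannot tell me that, because too much chloride can nearly stop transport while sparing most of the potential.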